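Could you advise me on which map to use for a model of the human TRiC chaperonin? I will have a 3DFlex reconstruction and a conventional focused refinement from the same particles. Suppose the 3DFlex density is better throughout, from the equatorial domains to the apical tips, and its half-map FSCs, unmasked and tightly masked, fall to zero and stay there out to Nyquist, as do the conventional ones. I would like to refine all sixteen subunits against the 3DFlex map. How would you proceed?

Some 3DFlex reconstructions carry spurious high-resolution correlation that shows in the unmasked FSC while the tightly masked curve looks normal. The sign is a plateau or rise that a conventional refinement of the same particles lacks. With that sign, you could build the moving parts into a filtered 3DFlex map and refine against the conventional one.

In the case you describe, however, the unmasked curves stay at zero through Nyquist, so density quality decides. Heavy filtering would only discard useful detail. Refine all sixteen subunits against the 3DFlex map and validate as usual.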